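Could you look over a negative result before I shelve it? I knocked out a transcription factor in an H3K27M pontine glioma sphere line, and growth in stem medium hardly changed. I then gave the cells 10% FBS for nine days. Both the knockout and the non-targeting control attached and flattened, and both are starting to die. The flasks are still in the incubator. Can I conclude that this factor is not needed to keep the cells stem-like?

Not yet, so keep those flasks. Both genotypes flatten early, but after two to three weeks of die-off, controls may regrow floating spheres while knockouts fail to. Continue in serum without passaging, changing half the medium twice weekly and returning any floating cells. At weeks four to five, count floating spheres in ten random fields per flask, across three independent experiments. When you measure the factor, harvest spheres and attached cells separately, because attached controls can silence it and resemble knockouts. If controls never regrow spheres, this readout is uninformative.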